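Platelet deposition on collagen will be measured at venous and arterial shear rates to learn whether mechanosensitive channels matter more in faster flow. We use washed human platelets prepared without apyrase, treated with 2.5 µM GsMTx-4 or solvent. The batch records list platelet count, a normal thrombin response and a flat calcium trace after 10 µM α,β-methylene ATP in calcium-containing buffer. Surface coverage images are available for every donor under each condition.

The endpoint will be 100 × (1 − GsMTx-4 coverage/solvent coverage), compared between shear rates within donors.

Had we used whole blood or added apyrase, P2X1 would be functional, and its partial inhibition by GsMTx-4 could be mistaken for a mechanosensitive effect. We would then test the peptide on a background of 1 µM NF449. Here, the flat α,β-methylene ATP traces show that P2X1 is already unresponsive in our apyrase-free suspensions. The solvent control is therefore sufficient, and the paired analysis will proceed with the existing two treatments.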